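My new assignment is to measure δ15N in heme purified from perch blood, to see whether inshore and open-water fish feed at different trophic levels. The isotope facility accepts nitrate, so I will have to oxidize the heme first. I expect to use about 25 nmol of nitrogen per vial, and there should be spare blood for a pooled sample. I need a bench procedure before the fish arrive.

The big choice is whether to irradiate before oxidation. Copying the usual porphyrin procedure indefinitely would commit me to six extra hours per batch and a larger solvent blank, possibly for nothing. Pure vanadyl octaethylporphine gives up nearly all its nitrogen as nitrate in sufficiently prepared alkaline digests (0.05 M persulfate, 0.5 M NaOH) with no UV at all. But heme is a different pigment, and mine comes from blood. That result gives me a reason to run a test, with UV as my default meanwhile.

1. I'll write down how closely yield and δ15N must agree, based on the smallest dietary difference we care about.

2. I'll dispense pooled, purified heme into replicate 25 nmol N aliquots. Success at a lighter load wouldn't vouch for my real samples.

3. Half will get 6 h of UV in dichloromethane, and half will get none. I'll check that the heme transfers fully in the solvents I use.

4. Each group gets blanks that follow it from purification onward. Organic solvent brings about 0.13 nmol N per mL in addition to the reagent's nitrogen, so one shared blank would distort the comparison.

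5. I'll dry all vials under high-purity N2 and add equal volumes of oxidant, made from 1.35 g recrystallized K2S2O8 plus 2.0 g NaOH per 100 mL.

6. Everything goes into one autoclave run. I'll begin with 55 min at 120°C, a setting taken from bulk particle work.

7. I'll measure nitrate amount n and δ15N. With blank amount b, recovered nitrogen is n − b, and corrected δ15N is (n × δmeasured − b × δblank)/(n − b).

Tight replicates alone won't persuade me, because an incomplete reaction can be repeatable. Lower yield or shifted δ15N in the unirradiated group means the lamp stays. Agreement on both lets me retire it for perch heme at this load. Until I have that agreement, every fish sample gets irradiated.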